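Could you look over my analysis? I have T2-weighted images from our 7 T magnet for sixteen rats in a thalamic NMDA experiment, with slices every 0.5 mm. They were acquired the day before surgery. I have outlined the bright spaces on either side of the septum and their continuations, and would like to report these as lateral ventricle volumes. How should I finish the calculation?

Go ahead: sum each rat's outlined areas and multiply by 0.5 mm, without correction. Your images predate surgery, so that brightness is cerebrospinal fluid.

Overestimation arises after NMDA, when oedema also appears bright. Its one-hour peak, barely present with vehicle, marks a successful infusion but covers about five times the tissue eventually lost. That loss is best traced with NeuN, as low-power cresyl violet finds half or less. Labs disagree somewhat on these effects, so test them when you analyse the lesions. None affects your baseline volumes.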